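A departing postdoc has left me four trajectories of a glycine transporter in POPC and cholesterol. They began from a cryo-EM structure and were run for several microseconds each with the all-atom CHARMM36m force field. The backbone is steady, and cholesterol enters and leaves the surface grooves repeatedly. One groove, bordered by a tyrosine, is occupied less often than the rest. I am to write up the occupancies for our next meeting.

The tyrosine would concern me in Martini 2.2 with ElNeDyn. There, springs preserve the backbone while a simplified side chain can lose its inward packing, turn toward the lipids and alter binding. I would compare it with an atomistic reference and restrain it if the flip proved artificial.

These trajectories are already atomistic, though. They have explicit side-chain packing and no elastic network, so that coarse-graining artifact does not apply. I have no reason to hold the ring in place, and doing so could suppress real motion.

I'll proceed with the standard calculation. After removing equilibration, I'll apply the same heavy-atom contact definition to every groove and find the fraction of frames with cholesterol present. I'll do this for each trajectory, report the mean and spread, and compare early and late blocks for drift. I'll also give the number of binding events, since lipid exchange is slow at this resolution. If the estimates are stable, the tyrosine groove goes on my slide as the weaker site under these conditions.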